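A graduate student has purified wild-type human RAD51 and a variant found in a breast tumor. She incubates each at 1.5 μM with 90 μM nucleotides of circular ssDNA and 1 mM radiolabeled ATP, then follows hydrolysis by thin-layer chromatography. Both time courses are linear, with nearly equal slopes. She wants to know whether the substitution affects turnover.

Most people would divide each slope by the protein concentration and call the variant normal. That assumes activity levels off once all the protein is bound.

Consider how each slope arises. At saturating ATP, v = [E] × k(r), where [E] is the protomer concentration and k(r) is turnover at r nucleotides per protomer. A protomer covers three nucleotides, so k rises until r is about 3. Beyond that, wild-type activity falls, for reasons still unknown. A variant need not fall in proportion, so equal slopes at her ratio, 90/1.5 = 60, could conceal a nearly twofold deficit.

It follows that she must compare peaks. Evidence for masking rests on one variant, so she should measure both curves at r = 0, 1, 2, 3, 4, 6, 10 and 30. A lower peak at the same ratio argues against weak binding. A later peak suggests impaired binding or assembly and calls for concentration checks and a binding assay.

At a shared optimum, probably near 4.5 μM nucleotides, she then varies ATP from 5 μM to 1 mM in triplicate and fits v = kcat[E][ATP]/(Km + [ATP]).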